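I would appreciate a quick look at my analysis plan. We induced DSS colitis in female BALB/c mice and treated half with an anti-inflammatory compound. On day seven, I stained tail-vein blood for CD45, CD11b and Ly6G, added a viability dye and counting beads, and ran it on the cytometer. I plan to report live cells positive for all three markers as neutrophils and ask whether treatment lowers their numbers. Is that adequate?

Ly6G identifies mouse neutrophils reliably as long as the other cells in the sample lack it. That condition fails in colon tissue, where distal colonocytes express it strongly even in health, although proximal epithelium has little or none. Counting there requires an independent neutrophil marker and exclusion of epithelium. You sampled blood, so colonocytes are not contributing, and your usual gate is appropriate.

Select single, live, CD45-positive cells, then gate the CD11b-positive, Ly6G-high population. Check compensation with single-stained controls and apply the same gates to both groups.

To obtain neutrophils per microlitre, divide neutrophil events by bead events, multiply by the number of beads added, and divide by the microlitres of blood stained. Give this absolute count priority over the percentage of leukocytes, which also moves when other populations change.

Compare the groups with one value per mouse, and describe the result as circulating neutrophils on day seven. You can go ahead with the files you have, without any further staining.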